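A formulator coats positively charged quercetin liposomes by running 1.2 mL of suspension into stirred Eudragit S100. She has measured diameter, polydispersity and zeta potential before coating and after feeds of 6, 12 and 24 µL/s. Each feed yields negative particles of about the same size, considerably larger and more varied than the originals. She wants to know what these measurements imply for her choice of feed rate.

Adding volume V at rate Q takes T = V/Q, here 200, 100 or 50 seconds. Suppose each vesicle remains positive for a short time τ after entry. While positive, it can bind earlier vesicles that polymer has already made negative.

For T greater than τ, the fraction arriving after negative partners first appear is roughly 1 − τ/T. Whenever T greatly exceeds τ, this fraction is nearly one. Slow feeds can therefore aggregate alike, despite excess polymer. The fraction falls substantially only as T approaches τ.

This mechanism is inferred and τ is unknown, so the test must reach very short times. Compare replicate batches at 12 µL/s, at 250 µL/s (about five seconds) and as one bolus, all into vigorously stirred excess polymer. Select the lowest reproducible size and polydispersity relative to baseline. Final zeta potential cannot decide, because everything ends up negative. Rate is dismissed only if the bolus does no better.

The argument assumes a suitable polymer level. Scarcity causes aggregation, while more can enlarge particles, so vary concentration in both directions if clusters persist.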